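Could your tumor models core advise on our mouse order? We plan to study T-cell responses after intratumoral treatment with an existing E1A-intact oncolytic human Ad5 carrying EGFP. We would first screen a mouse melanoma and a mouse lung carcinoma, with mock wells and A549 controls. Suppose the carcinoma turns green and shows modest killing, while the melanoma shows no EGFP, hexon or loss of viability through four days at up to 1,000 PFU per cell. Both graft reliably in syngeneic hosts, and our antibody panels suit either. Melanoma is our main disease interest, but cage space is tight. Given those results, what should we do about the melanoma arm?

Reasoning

The first thing to settle is what a blank melanoma well would mean. Working A549 controls and a green carcinoma would largely clear the stock and the reporter. Poor entry is plausible, since some mouse melanomas express little CAR, although 1,000 PFU per cell usually forces some uptake. Virus could also enter and then stall, because mouse cells often support early Ad5 expression but make late proteins and progeny poorly. If your EGFP is tied to late transcription, missing EGFP and missing hexon could be the same observation.

Could the infection simply be slow? Possibly, but dividing cells would dilute any idle genomes, and four days without expression at that dose gives me little reason to expect useful oncolysis later.

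Your endpoint is T cells, though, so I need to consider where an injected dose ends up. In a dish, there are only melanoma cells to receive it. In a graft, there are also macrophages, dendritic cells and stroma, with drainage to the lymph node. Capsid and viral DNA can trigger innate sensing there without replication, recruiting T cells and potentially improving priming against antigens the tumor already sheds. The screen measures none of this. Even the carcinoma may yield few infectious progeny, so both models could depend heavily on that inflammation, and their ranking in culture need not hold in mice.

Against this, much of the response could be antiviral, and cages are scarce. That limits how much I would commit, but it hardly justifies dropping your main disease.

I would keep the melanoma, ordering a small virus versus vehicle cohort before the full study and including a readout that separates tumor-specific from adenovirus-specific T cells. I think a T-cell response is likely despite the negative screen, while slower tumor growth is plausible but much less certain.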